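Dear colleague,

To gauge how much of the ring-shaped protein ParB loads onto a bacterial chromosome, people try chemically locking the rings that are closed. Normal cells yield almost nothing, although their DNA carries plenty of ParB. Closure is probably too fleeting for many rings to be caught.

To gauge macrophage migration, people count cells in an inflamed mouse abdomen. Poor movers can reach normal numbers, possibly because delayed exit offsets delayed entry. Both methods take a census and hope to learn about comings and goings. Keep that in mind for your project.

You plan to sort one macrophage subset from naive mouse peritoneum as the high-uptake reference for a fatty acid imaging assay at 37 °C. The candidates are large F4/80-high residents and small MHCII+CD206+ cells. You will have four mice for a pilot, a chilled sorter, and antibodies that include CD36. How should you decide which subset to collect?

Choosing the brightest CD36 would be another census, with the membrane as the cavity and exposed receptors as the closed rings. Molecules that spend much of their time elsewhere get overlooked, so an active cell can seem poorly equipped.

Here you would collect the residents and install the weaker consumer as your high standard. The small cells show less CD36 on ice but take up more BODIPY C16. MHCII-high cells gain surface receptor within 20 minutes of warming to 37 °C, though an internal reserve remains a hypothesis. Their higher CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides than size or staining.

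Please spend the pilot measuring the gap. Give one million cells 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, and compare subsets within each mouse. Expect to choose the small cells, and sort them on both MHCII and CD206.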